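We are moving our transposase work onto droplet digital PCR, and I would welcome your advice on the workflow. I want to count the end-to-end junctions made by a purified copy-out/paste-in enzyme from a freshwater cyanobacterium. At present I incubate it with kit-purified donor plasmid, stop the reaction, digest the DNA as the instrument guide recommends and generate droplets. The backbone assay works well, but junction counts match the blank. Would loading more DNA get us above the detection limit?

The shape of the donor while the transposase is acting can determine whether junctions form at detectable levels. Supercoiled plasmid may be a poor substrate for end joining even when it is a good target for integration. Your digest comes after the reaction, so it helps droplet counting but cannot create missing junctions.

Move the digest to the start before you try loading more DNA. Cut once in the backbone, outside both amplicons and clear of the transposon ends and flanks. Purify the linear donor, add submicromolar transposase and treat this as your primary reaction. In parallel, incubate an equal amount of supercoiled donor and cut it after stopping. Include controls with no protein and with a linear donor bearing one end.

Divide junction copies by backbone copies for each sample, correcting for any dilution, and sequence the amplicon to verify it.

The evidence for a linear preference is narrow, and its size is unknown. Adding relaxed circular donor will help you tell whether losing supercoils or gaining free DNA ends matters.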